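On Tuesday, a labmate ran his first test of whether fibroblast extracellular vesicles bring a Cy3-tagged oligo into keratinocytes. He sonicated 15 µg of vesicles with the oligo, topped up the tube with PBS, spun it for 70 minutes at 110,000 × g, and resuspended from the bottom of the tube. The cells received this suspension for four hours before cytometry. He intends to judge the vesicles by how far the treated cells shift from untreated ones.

The weak point is the 70-minute spin. Pelleting a prep this small again can leave almost no vesicle-bound oligo to deliver, so a missing shift would say little about the carrier. Until he has demonstrated good recovery, he should transfer the full loading reaction straight into the well. His comparison should be cells given an equal final concentration of oligo without vesicles, and the fluorescence above that level is his estimate of the vesicles' effect. Few data exist on how widely this loss occurs, but capturing vesicles on beads before and after the spin would let him check his own prep.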